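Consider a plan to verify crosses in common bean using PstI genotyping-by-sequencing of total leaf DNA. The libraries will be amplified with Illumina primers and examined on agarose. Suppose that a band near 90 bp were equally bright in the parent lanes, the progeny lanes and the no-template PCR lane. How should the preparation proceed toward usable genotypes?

Start from what goes into each tube. A library PCR contains reagents, primers and adapter-ligated sample DNA. A no-template PCR contains only reagents, primers and anything contaminating them. A product that needs the sample should therefore appear in the first tube and be missing from the second.

The mitochondrial product near 90 bp, known from common bean PstI libraries made with total leaf DNA, needs the sample in just this way. Here, however, omitting the sample changes neither the size nor the strength of the band. The PCR mixture suffices to make it, so depleting organelle DNA from the leaves would miss the source. The blank also receives no ligation mixture, which leaves primer dimer or contamination as the explanations to pursue.

Ordinary troubleshooting follows. Set up new blanks in a clean area with fresh water, master mix and primer aliquots. If the band disappears, discard the old working stocks. If it persists, lower the primer concentration, use a hot-start polymerase and optimize annealing. Keep the existing extracts, and reamplify once the blank is clean.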